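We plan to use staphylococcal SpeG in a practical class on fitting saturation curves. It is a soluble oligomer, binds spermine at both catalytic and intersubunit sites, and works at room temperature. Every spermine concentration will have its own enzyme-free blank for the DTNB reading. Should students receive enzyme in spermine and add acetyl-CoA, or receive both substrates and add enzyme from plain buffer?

Spontaneous acetyl-CoA breakdown might seem the deciding issue, but your matched blanks account for it. What separates the options is whether the enzyme meets a regulatory ligand before timing begins. Proteins can be slow to settle into their ligand-bound form, so identical final mixtures need not give identical rates.

Here that ligand is spermine, which probably readies SpeG for catalysis. Your second option can yield a sigmoidal curve and an efficiency around a thousandfold lower, although mixing order may not explain that entire gap. Students would take a shape that depends on handling for a fixed property of the enzyme.

Choose the first option, and include spermine from the earliest dilution. Prepare 100 µg/mL enzyme in 4 mM spermine, then 40 nM monomer in 0.4 mM spermine. Dilute twentyfold into double-strength test solutions, counting 10 µM final carryover. Before class, find a pre-incubation time beyond which rates stay constant. Have students wait that long, then start each 50 µL sample with 50 µL of 2 mM acetyl-CoA.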